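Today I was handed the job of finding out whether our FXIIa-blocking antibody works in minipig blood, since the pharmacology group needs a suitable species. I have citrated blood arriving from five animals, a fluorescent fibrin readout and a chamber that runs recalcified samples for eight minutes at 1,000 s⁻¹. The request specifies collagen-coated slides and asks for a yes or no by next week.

A quick negative could make me reject the species when collagen simply made too little fibrin to inhibit. I need paired spots with and without immobilised tissue factor, taking the former as my main readout. Tissue factor need not bypass FXIIa under this flow, and it can leave more fibrin for the antibody to remove. I will calculate vehicle minus antibody coverage for each animal and surface. Human findings conflict between labs, and pigs may differ, so I will first check that corn trypsin inhibitor reduces fibrin there, adjusting tissue factor if it fails.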